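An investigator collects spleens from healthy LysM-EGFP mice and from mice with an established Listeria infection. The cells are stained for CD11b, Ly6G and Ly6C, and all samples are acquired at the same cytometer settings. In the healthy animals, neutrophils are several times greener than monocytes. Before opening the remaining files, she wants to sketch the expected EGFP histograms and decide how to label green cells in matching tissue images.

**1. What should she sketch for the infected spleens?**

She should draw two nearly coincident peaks. Simply widening the healthy peaks would preserve a gap that infection closes. EGFP follows lysozyme promoter activity, which varies with activation and maturity, so monocytes may brighten or incoming neutrophils may be dimmer. The evidence is too thin to specify an onset or an exact overlap.

**2. How can she test the sketch?**

She should gate CD11b-positive cells without EGFP, taking Ly6G-positive, Ly6C-intermediate cells as neutrophils and Ly6G-negative, Ly6C-high cells as monocytes. For each mouse, she calculates the neutrophil-to-monocyte ratio of median EGFP, expecting it to approach one with infection. Overlap is the sum of the binwise minima of identically binned histograms, each scaled to total one. If controls separate and surface gates stay distinct, merging is probably biological. Each population's healthy baseline reveals which moved.

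**3. How should she label the images if overlap is substantial?**

She should call the green cells myelomonocytic cells. Brightness identifies a subset only under conditions where independent markers have confirmed the separation.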